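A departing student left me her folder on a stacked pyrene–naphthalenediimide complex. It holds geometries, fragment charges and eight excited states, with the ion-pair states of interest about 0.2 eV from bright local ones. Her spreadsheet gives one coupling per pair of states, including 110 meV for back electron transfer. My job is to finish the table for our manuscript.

Numbers like hers arise from multiplying an energy gap by a normalized transition charge difference. Nearby local states leak into that charge, so a wide gap magnifies the mistake. Even clean-looking ion pairs can show recombination couplings inflated 30- to 100-fold, whereas separation moves up or down within roughly threefold.

I'll therefore use multistate fragment charge difference: build the full charge-difference matrix, ground state included, diagonalize it, rotate the Hamiltonian accordingly, and rediagonalize its neutral and ion-pair blocks. Interblock elements become my table. Experience elsewhere is mixed, so I'll test convergence with extra states before judging her values.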